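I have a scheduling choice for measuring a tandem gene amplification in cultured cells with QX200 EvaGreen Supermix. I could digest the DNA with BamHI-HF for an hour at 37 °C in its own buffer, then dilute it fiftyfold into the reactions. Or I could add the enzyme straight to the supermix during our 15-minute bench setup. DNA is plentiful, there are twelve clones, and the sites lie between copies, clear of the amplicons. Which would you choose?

People usually fret about restriction buffer inhibiting the PCR, but a fiftyfold dilution leaves very little of it.

The larger difference is that your shortcut merges two operations and keeps the conditions of only one. The displaced operation may then run too slowly to finish, and merging also removes the intermediate product that you could have inspected.

In your case digestion is what gets displaced. Neighbouring copies that haven't been cut apart travel in a single droplet, so you should undercount them, and might decide that a clone has lost its amplification.

Of those two routes, take the separate digest. At room temperature in this supermix, about 5 U of BamHI-HF leaves genomic DNA mostly whole after 15 minutes. That rests on limited evidence and has no established explanation, but the same enzyme does cut in the mix at 37 °C.

If you want the one-tube method later, validate it first. Combine 5.5 U with about 140 ng of DNA in 22 µL of 1× supermix, and compare 15 minutes at each temperature on a gel, flanked by uncut DNA and your separate digest. Switch only to a condition that gives both the same smear and the same copy number as that digest.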